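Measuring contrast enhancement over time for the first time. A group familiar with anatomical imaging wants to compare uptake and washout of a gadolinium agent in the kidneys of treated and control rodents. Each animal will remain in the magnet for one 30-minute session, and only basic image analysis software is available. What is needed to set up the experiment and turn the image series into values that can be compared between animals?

You need dynamic contrast-enhanced MRI, which repeats one fast T1-weighted scan before, during and after injection. ImageJ and a spreadsheet are enough for analysis.

1. Place a tail vein catheter with an extension line beforehand. Keep temperature at 37 °C and standardize hydration and anesthesia, which affect renal function.
2. Set up a coronal spoiled gradient echo through both kidneys. Start with TR 20 to 40 ms, minimum TE, a 30 degree flip angle and a 128 × 128 matrix, giving about 3 to 5 seconds per frame. Lock gain and scaling.
3. Record one minute of baseline, inject 0.025 to 0.05 mmol/kg gadoterate or gadobutrol with a consistent saline flush, and continue for 20 minutes. Allow for catheter dead volume.
4. Draw separate cortex and medulla regions, excluding the pelvis, check for motion, and export their means for every frame.
5. Calculate percent enhancement as 100 × (S − S0)/S0, where S0 is the baseline mean.
6. Compare peak enhancement, time to peak, area under the curve and percentage fall from peak at 15 minutes. Time everything from contrast arrival and average both kidneys per animal.

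Pilot one animal first. If signal dips as contrast concentrates in the medulla, suspect T2* loss and lower the dose. These indices suit group comparisons, while absolute filtration rates generally need T1 mapping, an arterial input curve and modeling.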